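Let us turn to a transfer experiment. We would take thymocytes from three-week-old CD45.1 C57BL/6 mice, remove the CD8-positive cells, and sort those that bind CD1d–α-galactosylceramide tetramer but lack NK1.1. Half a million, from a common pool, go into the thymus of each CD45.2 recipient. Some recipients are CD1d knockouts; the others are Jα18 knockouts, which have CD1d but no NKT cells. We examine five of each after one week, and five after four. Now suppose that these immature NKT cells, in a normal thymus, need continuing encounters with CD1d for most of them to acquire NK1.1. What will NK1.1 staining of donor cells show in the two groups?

Both hosts lack their own invariant NKT cells, so the relevant difference is whether the surrounding thymus presents CD1d. CD45.1 identifies the donor cells, and their C57BL/6 background allows NK1.1 expression.

Tetramer sorting could crosslink their receptors and influence maturation. However, both groups receive the same pool, so this cannot by itself create a difference. To erase one, a brief stimulus would have to replace the continuing encounters assumed necessary, which is unlikely.

Donor cells also carry CD1d and might present it to one another. Yet CD8 depletion and sorting remove the double-positive thymocytes that are the main presenters, and the surviving donors will be dispersed among roughly a hundred million host cells. Such contacts should be too rare to rescue most of them.

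Donor cells should therefore acquire NK1.1 progressively in Jα18 knockouts, with a substantial fraction positive at one week and most positive by four. In CD1d knockouts, most should remain NK1.1-negative or low at both times, although a minority may convert. The difference should be clearest at four weeks.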